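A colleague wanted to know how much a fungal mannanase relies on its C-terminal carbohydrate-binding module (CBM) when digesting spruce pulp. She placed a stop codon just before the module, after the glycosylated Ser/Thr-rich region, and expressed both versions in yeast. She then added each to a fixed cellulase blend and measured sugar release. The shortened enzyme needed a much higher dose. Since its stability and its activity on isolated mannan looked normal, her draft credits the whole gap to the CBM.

That conclusion needs another control. Her deletion leaves a glycosylated linker dangling, which can make an enzyme worse on biomass than its bare catalytic domain and inflate the apparent CBM benefit severalfold. Normal stability and mannan activity cannot exclude this.

She should express the catalytic domain alone in the same yeast. Using a structural model, she should end it a few residues past the last helix, before the Ser/Thr-rich region, because a tighter cut may destabilize it. Hydrolyses should run well below the lowest of the three melting temperatures.

Next, she should titrate all three proteins by moles over at least a hundredfold range and interpolate the dose D giving equal sugar release at a fixed time. D(domain alone)/D(full-length) is the net benefit of the CBM with its linker. D(domain plus linker)/D(domain alone) is the leftover linker's effect.

Findings differ between laboratories, and her linker may be harmless. She can check by estimating that second ratio, with uncertainty, at several yields. If it clearly exceeds one, her draft should lead with the net benefit and show both.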